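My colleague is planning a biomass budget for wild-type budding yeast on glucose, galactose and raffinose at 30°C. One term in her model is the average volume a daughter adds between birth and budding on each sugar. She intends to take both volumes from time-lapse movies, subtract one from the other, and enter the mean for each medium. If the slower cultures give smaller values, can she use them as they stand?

She should use the volume gains as planned, subtracting birth volume from budding volume for every daughter and averaging within each sugar.

Trouble arises when low gain is taken as evidence of altered size control. Daughters of equal birth size spend about the same average time in G1 across doubling times of 86–124 minutes, so slower ones add less, and a regulatory question calls for comparing minutes at matched birth size. Her budget makes no regulatory claim. Added volume is the very quantity it needs, and the measured means should go straight in.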